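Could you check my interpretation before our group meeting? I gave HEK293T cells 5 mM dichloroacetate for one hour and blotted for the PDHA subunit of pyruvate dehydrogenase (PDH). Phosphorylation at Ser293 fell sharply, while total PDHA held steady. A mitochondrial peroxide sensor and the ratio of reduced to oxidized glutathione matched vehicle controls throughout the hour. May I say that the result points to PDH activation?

Divide phosphorylated PDHA by total PDHA, compare with vehicle across replicates, and report the decrease as evidence of activation.

That reading can fail when a treatment raises oxidants. Peroxide can oxidize three cysteines on DLAT, the complex's E2 subunit, lowering activity even as inhibitory phosphorylation falls. Laboratories differ on this effect, so check it with an activity assay if you ever add an oxidant.

Your sensor and glutathione readings show an unchanged redox state, and dichloroacetate inhibits the PDH kinases. You can write, "Dichloroacetate reduced inhibitory PDHA phosphorylation, consistent with PDH activation."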